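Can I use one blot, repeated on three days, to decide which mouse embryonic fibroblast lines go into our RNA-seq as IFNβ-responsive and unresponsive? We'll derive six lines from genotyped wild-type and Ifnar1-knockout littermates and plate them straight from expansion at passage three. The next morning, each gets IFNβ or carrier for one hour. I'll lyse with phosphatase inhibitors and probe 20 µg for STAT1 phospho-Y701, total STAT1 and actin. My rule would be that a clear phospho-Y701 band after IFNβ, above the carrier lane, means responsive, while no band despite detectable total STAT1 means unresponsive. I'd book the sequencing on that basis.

Apart from the receptor itself, the difference most likely to show on this blot is the amount of STAT1. Wild-type fibroblasts maintain it partly through low-level signaling by their own interferon, so the knockouts may have noticeably less. A missing phospho band could then mean too little protein to see. Your rule already requires detectable total STAT1, though, and an hour of IFNβ normally gives a strong signal in responsive cells. You are also making a yes-or-no call with an independent genotype behind it, so a difference in abundance is unlikely to put a line in the wrong group.

The lines could also differ in growth rate, senescence or the mix of cells that came out of each embryo. Using littermates at the same early passage limits that, and each line is judged against its own carrier lane. Such variation might change the strength of a band, but it would hardly let a receptor-null line respond to IFNβ. Any phosphorylation caused by serum, handling or other secreted cytokines would appear with carrier too.

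Plating the day before raises the question of whether trypsin has stripped surface receptors, but overnight recovery is ordinarily enough, and the cells are coming from active expansion. Inactive cytokine, a failed antibody or phosphate loss during lysis could make everything look unresponsive. You have inhibitors for the last of those, and the wild-type lines would expose any of them by failing as well. Actin covers gross loading errors, while three separate days make a single missed treatment or bad transfer easy to recognize.

Finally, STAT1 phosphorylation does not establish that the whole transcriptional response follows. However, your lines differ at the receptor, and Y701 phosphorylation sits just downstream of it, so it tests the distinction you need. What happens to the transcripts is the question the sequencing will answer, and a preliminary qPCR would be unlikely to change your selection.

Yes, the blot is enough for this decision. Run it on the three days, apply your rule as written and book the sequencing.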